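Turning something down seldom removes it, and what survives can be enough to spoil a control.

A tetracycline-controlled gene switch that behaves well in E. coli can run almost flat out in the bacterium Pseudomonas putida with no inducer, possibly for want of repressor. The untreated culture is then useless as a negative control.

Speech researchers meet a similar pattern. Software set to erase the natural wobble in the vowels that speakers hear through headphones can leave much of it, probably through tracking and filtering errors. Corrections that persist may then be wrongly judged independent of hearing. In both fields, a setting has been mistaken for a measurement.

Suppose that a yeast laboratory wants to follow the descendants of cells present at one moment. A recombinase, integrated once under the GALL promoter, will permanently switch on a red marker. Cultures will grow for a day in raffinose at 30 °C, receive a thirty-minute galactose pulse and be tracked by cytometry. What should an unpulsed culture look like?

Here too, the zero is assumed, and any surviving activity will be recorded as signal. Raffinose corresponds to the missing inducer or the erase setting, and the inherited marker preserves every slip. Expect some red cells without a pulse, in a proportion that must be measured. Their families would be assigned the wrong starting date.

Unlike the speech software, this component has a ready replacement. Full-length GAL1 leaks less in raffinose than GALL, although GALL reaches only about 2% of its induced output. The truncation probably weakens repression by Gal80, which needs a neighbouring pair of Gal4 binding sites. Compare the two as single copies driving a stable fluorescent protein, in raffinose, with autofluorescence subtracted. Build the labelling strain with GAL1 if that confirms the ranking, and count red cells both before the pulse and in unpulsed cultures at the end.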